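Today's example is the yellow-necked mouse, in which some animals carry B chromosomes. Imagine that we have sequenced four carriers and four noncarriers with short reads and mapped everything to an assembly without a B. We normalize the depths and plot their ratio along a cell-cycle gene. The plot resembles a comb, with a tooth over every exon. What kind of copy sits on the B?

The usual approach reads the gaps as absent introns and concludes that a messenger RNA was copied back into DNA. Its flaw is that sequence can be present and still fail to align. Picture an old, complete duplicate. Selection preserves its exons while its introns accumulate changes, until their short reads no longer map. You get the same comb.

So we sequence long reads and align them twice. First, use a genomic aligner and compare carriers with noncarriers. If the gaps in the comb fill in, and those introns carry far more variants than the exons, you have evidence for a complete duplicate.

Second, give the candidate reads, including anything clipped or unmapped, to a splice-aware aligner such as GMAP. A true retrocopy's reads must jump across the reference introns, and ordinary settings may reject them. Direct exon-to-exon joins are your evidence for retrotransposition. Check that the answer holds in another carrier.

Both errors are documented by examples from one fish group, with no measured rate or divergence threshold, so inspect the reads for each mouse gene.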